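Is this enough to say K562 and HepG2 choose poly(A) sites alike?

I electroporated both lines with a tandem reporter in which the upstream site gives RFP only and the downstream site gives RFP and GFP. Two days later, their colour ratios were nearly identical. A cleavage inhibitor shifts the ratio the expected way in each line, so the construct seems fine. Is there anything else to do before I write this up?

Repeat it with the reporter integrated. Free plasmid can mask a real difference between lines while still responding to inhibitors.

Use piggyBac to make three independent pools per line with an inducible reporter, and likewise with a control lacking the upstream site. Select for roughly two weeks to clear free plasmid, then induce for 48 hours. Compare median log2(RFP/GFP) in RFP-positive cells after subtracting each line's control. The higher line uses the upstream site more. The evidence for this is still narrow, so confirm the direction with endogenous isoform ratios.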